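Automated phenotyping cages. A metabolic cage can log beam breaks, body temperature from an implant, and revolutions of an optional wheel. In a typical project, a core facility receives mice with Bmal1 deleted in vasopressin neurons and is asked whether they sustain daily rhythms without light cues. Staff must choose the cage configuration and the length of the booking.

Book four weeks of darkness, with and without wheels. Score each animal's channels separately, using chi-square periodograms on the initial and final ten days. Fitting wheels to sharpen a short recording can mislead: such mice commonly keep weak home-cage rhythms, yet most lose rhythmic running after 10–20 days. Although sturdy mutant rhythms can show matching period changes across instruments, persistence must be reported by channel and window. Experience varies between laboratories, so confirm the pattern locally against controls.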